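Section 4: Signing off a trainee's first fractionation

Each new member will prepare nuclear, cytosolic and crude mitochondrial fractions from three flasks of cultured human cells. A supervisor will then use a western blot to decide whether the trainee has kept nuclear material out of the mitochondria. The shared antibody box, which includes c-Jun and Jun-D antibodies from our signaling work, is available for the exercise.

1. Choose histone H3 as the nuclear marker, and leave both Jun antibodies in the box. This choice matters most. In some cultured human cells, c-Jun and Jun-D are also mitochondrial residents, so scoring their bands can fail a competent trainee. H3 follows chromatin, and mitochondrial DNA carries no histones.

2. Add VDAC1 to the panel, because the pellet must be shown to contain mitochondria.

3. Load 18 µg of each fraction on 10% SDS-PAGE and transfer to PVDF. Equal loading makes the lanes comparable.

4. Probe initially with anti-H3 at 1:5,000 and anti-VDAC1 at 1:1,000. Require a strong nuclear H3 band, since failed detection would make any pellet look clean.

5. Treat clear mitochondrial H3 as chromatin carryover. Have the trainee first try another clearing spin or gentler homogenization, and repeat the blot to see whether it helped.

6. Sign off the trainee when H3 appears only in the nuclear lane and VDAC1 only in the mitochondrial lane, regardless of any Jun band.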